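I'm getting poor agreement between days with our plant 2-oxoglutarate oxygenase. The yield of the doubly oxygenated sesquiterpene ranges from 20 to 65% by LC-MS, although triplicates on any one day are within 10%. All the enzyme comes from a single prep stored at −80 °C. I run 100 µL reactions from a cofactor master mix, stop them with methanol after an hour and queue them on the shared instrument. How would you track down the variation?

I'd suspect the master mix first, because ferrous iron and ascorbate deteriorate quickly together, and each day's triplicates share that error. Check these in order:

- Compare fresh mix with mix aged for an hour. If yield drops, make both stocks daily and add iron separately, last.
- Reinject one sample immediately and after a typical queue delay. The product may be a peroxide, and methanol leaves the iron behind. If it decays, extract promptly into ethyl acetate and store at −80 °C. Free iron can also rearrange peroxides during the reaction, so if a second peak of the same mass appears, try omitting the iron, as the enzyme may carry enough.
- Add an internal standard at the quench and run a frozen reference sample with each batch to expose instrument drift.

If those are steady, use single-thaw enzyme aliquots and fix the temperature and shaking. Rising singly oxygenated product on bad days would point to the reaction stalling.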